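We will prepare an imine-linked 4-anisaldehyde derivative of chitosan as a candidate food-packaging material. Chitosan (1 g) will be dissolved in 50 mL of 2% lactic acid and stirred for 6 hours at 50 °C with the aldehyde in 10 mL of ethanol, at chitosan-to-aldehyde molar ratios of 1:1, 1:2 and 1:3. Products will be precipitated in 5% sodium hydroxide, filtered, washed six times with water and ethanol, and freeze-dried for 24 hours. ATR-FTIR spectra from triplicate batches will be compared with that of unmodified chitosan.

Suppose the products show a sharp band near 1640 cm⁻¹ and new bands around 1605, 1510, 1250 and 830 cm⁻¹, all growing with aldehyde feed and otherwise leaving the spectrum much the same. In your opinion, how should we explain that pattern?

Infrared identification of an imine is simplest for a pure, dry small molecule with nothing else absorbing near the C=N stretch. Chitosan is less obliging, because residual amide absorbs near 1650 cm⁻¹ and bound water near 1640 cm⁻¹. Those bands are broad, however, and neither should sharpen and grow with aldehyde feed alongside aromatic bands in identically dried samples.

The assignment also relies on removing unreacted aldehyde, which a polymer can retain. Adsorbed anisaldehyde would give much the same ring and methoxy bands, so these alone do not prove attachment. But enough to account for them would also give a strong carbonyl band at roughly 1680 to 1700 cm⁻¹. Hydrogen bonding would be unlikely to shift all of it to 1640 cm⁻¹. No such carbonyl is described, and six washes with water and ethanol should remove most free aldehyde, so it is at most a minor contributor.

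Finally, the bond must survive isolation. Acid limits imine formation by protonating the amines, but precipitation in alkali frees them while aldehyde is still present, and an aromatic imine in the insoluble solid should largely withstand neutral washing.

The pattern is best explained by covalent Schiff base formation, with substitution increasing with feed. The 1640 cm⁻¹ band is the C=N stretch, 1605 and 1510 cm⁻¹ are aromatic ring stretches, 1250 cm⁻¹ is the aryl ether stretch of the methoxy group, and 830 cm⁻¹ is the C–H bend of a para-disubstituted ring. The otherwise similar spectrum is consistent with a retained chitosan backbone.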